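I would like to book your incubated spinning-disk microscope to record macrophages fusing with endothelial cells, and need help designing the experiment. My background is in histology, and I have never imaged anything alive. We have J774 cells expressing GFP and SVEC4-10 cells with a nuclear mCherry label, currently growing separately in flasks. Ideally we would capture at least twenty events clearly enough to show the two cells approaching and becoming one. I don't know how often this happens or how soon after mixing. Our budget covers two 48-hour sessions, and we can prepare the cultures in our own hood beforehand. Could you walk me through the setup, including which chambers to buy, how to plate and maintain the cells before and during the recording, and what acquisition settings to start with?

Run a pilot in your own incubator before booking, because fusion frequency and timing determine whether twenty events is realistic. Serum can strongly suppress macrophage fusion with lymphatic endothelial cells. Your pair may differ, so compare 10% FBS with the serum-free medium below, each with and without 20 ng/mL IL-4. Fix co-cultures 6 hours after the medium change and daily through day five, and count GFP cells containing intact red nuclei. Check viability too, since starvation can increase death and engulfment. Book the 48 hours when counts rise fastest. One new hybrid per five fields means about 100 fields across both sessions, and I would double that for losses.

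For the cultures, I would start here:

- Buy eight-well chambers with #1.5 coverslip bottoms, such as ibiTreat µ-Slides.
- Plate in phenol red-free DMEM with glutamine and 10% FBS, at 300 µL per well. Keep stocks subconfluent and test for mycoplasma.
- Seed about 10,000 SVEC4-10 cells per well the day before, then add 10,000 gently scraped J774 cells. Reduce both if the pilot overgrows.
- After overnight attachment, wash gently three times with DPBS. Switch to serum-free, phenol red-free, low-glucose DMEM with glutamine and 1% low-endotoxin, fatty-acid-free BSA. Record in this unless the pilot favors serum.
- Prewarm the microscope for two hours at 37°C with humidified 5% CO2. Fill spare wells with PBS, and let the slide settle on the stage for 30 minutes.

These are reasonable starting settings:

- Use a 20x dry objective with hardware autofocus.
- Image 40 to 60 positions every five minutes, or about 100 every ten, checking that the loop finishes in time.
- Take three to five planes, 2 to 3 µm apart, with 488 and 561 nm excitation, plus one brightfield image.
- Use 100 to 200 ms exposures at the lowest usable laser power. Grainy images are fine, since excess light harms cells.
- Allow up to 3 TB per session.

Check focus during the first hour, and compare cell health with an unimaged well afterward. In true fusion, GFP floods the endothelial cell within a frame or two and the red nucleus stays intact. Engulfed nuclei sit in dark vacuoles and usually fragment.

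Analyze the first session before running the second. If the pilot predicts too few events, use 10x to cover four times the area per field.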